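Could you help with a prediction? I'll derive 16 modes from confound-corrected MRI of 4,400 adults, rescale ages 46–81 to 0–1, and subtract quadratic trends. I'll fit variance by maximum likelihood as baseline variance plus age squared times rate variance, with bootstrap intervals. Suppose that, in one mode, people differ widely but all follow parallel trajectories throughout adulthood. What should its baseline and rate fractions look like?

Let's write each person's value as a shared age curve plus a personal offset. Parallel trajectories mean that offset never changes. Rescaling age only relabels the axis, and subtracting the quadratic removes the shared curve, leaving us with offsets and measurement noise. Their spread is the same at 46 as at 81, so the likelihood assigns it to baseline, however wide it is.

Could anything leak into the rate term? A poorly fitted mean curve could, but after a quadratic, any smooth remainder should be tiny beside these wide offsets. Noisier scans in older people could too, but that extra variance would need to be an appreciable share of the large between-person variance, and nothing here suggests it is. Finally, sampling can tilt the spread slightly. If we constrain rate variance to be nonnegative, downward tilts give zero and upward tilts give small positive values.

So we expect a baseline fraction near 100% and a rate fraction near zero, perhaps a few percent by chance as a rough guide. The bootstrap interval for the rate fraction should usually reach zero and be lopsided, with the baseline interval correspondingly reaching 100%.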